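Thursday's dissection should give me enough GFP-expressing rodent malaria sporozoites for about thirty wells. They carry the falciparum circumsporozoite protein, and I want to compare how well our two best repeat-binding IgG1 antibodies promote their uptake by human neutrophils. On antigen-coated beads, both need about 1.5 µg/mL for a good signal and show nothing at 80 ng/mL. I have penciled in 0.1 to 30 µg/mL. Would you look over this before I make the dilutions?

Most people would copy the bead doses, or raise them to allow for antigen shedding. Both choices probably overshoot, because a few ng/mL of a potent antibody can opsonize real sporozoites even though beads register nothing. Your antibodies could look identical, with direct killing muddying the upper wells. Run each in duplicate at 100, 20, 4, 0.8, 0.16 and 0.032 ng/mL. Spend the spare wells on no-antibody controls and top-dose viability without neutrophils. Data on live uptake are sparse, so let Thursday's curves tell you whether to move the range.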